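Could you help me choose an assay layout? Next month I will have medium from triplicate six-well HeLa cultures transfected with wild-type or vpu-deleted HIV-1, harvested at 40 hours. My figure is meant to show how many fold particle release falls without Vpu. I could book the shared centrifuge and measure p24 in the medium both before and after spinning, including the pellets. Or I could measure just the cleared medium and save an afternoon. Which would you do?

Book the centrifuge. Your figure concerns particles, and an ELISA of medium includes free p24. In these cultures you might see roughly 5–8-fold in medium yet around 20-fold in pellets. Labs get differing results, so you need to check whether your samples show that gap.

Here is the plan I would follow.

1. Remove debris at 800 g for 8 minutes and set aside input from every well.
2. Spin the same volume from each at 23,000 g for three hours. Take particular care with the small mutant pellets, since losses there would exaggerate the effect.
3. Put input, pellet and remaining liquid on one ELISA in matched buffer.
4. Verify that pellet and remainder sum to input, and resolve any recovery or interference problem first.
5. Divide pellet by input to get f. Your pellet ratio equals your medium ratio × f(wild type) / f(mutant).
6. Assay cell lysates and compare total production, as uneven transfection moves both ratios.

If the ratios differ, put both in the figure and state the recovery.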